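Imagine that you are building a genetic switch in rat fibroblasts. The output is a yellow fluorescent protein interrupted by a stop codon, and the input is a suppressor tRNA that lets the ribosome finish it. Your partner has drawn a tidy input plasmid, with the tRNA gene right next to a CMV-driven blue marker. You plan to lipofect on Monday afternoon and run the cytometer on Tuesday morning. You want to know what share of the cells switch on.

Now, you might say that Pol III makes the tRNA, Pol II makes the marker's message, and neither should bother the other. But put them on one molecule and a busy Pol II cassette can cost you most of your responding cells. Be ready for a severalfold drop, to less than 2% by 20 hours. Would you notice? Probably not. You would have lots of blue cells, and your few yellow ones would glow nicely. You would just think you had built a poor switch.

Could you turn the marker around? Head to tail or facing each other, the genes have the same trouble. The plasmid may end up in the wrong part of the nucleus, though that remains unproven.

So first, give the tRNA a plasmid to itself and mix in the marker separately. Read the whole map, because a resistance gene may have a Pol II promoter too. Second, if you really need everything together, try something weaker than CMV.

Third, grow enough cells. Until you know better, assume the combined design gives a tenth as many positives. Your harvest is the events you want divided by both the positive fraction and the recovery. For 20,000 events at 1%, recovering half, that is four million cells.

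Fourth, run a pilot with tRNA alone, your partner's design and the two-plasmid mix. Keep copy numbers equal and top up with promoterless filler. Add marker alone, which shows how leaky your stop codon is, and the combined design with its cassette disabled, which shows whether size is responsible.

Fifth, look early and again at your endpoint, since the gap can grow. Write down the yellow percentage of all live cells, keep brightness in another column, and plan from the percentage.

Our knowledge here comes from short experiments in one human cell line. Let your pilot tell you whether rat cells behave this way, and whether splitting the plasmids really protects your switch.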